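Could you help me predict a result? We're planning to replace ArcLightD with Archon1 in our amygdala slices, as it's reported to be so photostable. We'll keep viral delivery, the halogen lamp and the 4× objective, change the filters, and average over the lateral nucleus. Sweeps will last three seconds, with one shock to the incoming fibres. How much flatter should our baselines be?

You're carrying a property of one ingredient over to a measurement of the whole preparation. Anything else that alters the detected light gets written into the trace, however well the reporter behaves. People imaging through mouse skull see this when running produces apparent neural activity from a protein that can't sense calcium, possibly because light-absorbing blood shifts in the vessels.

Your slices have no circulation, but they do fluoresce, and a lamp excites Archon1 poorly. Fading tissue glow could therefore dominate the slope, although that explanation is untested. You might read the decline as lasting inhibition after the shock.

So I expect your baselines to get worse. Archon1 earned its reputation in individual cells under strong red lasers, which doesn't predict wide-field drift. The figures are provisional, but plan on a dimmer image and a 4 to 5% loss per sweep, roughly double ArcLightD's. Its larger responses may still justify switching. First measure unfiltered loss with both indicators, and image unlabelled slices through both filter sets. Then subtract a matched no-shock sweep in each field, divide by resting fluorescence, and confirm that another no-shock sweep comes out level.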